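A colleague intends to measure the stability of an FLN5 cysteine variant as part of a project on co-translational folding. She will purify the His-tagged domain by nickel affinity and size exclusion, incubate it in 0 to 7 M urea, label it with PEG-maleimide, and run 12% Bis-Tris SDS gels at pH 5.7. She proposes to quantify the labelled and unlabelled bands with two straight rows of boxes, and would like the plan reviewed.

The plan is sound. Straight rows of boxes become unreliable with stalled ribosome complexes, whose peptidyl-tRNA runs lower on these gels after incubation in intermediate urea. That shift depends on the attached tRNA, and her sample is an isolated protein with none. Each species should therefore run level across the series, and an RNase A comparison would add nothing. She should use the two rows as proposed, subtract background, calculate labelled / (labelled + unlabelled) for each lane, and fit the curve over her full urea range.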